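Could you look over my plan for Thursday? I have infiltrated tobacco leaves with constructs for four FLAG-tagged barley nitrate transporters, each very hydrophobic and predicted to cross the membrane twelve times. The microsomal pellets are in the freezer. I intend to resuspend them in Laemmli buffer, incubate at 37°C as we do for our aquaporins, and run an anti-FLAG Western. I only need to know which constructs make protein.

Add a room-temperature lane for each construct. Mix the microsomes with room-temperature Laemmli buffer, then divide each sample before any warming. Leave half on the bench and half at 37°C for about 45 minutes. Run equal amounts side by side, with identically treated untagged controls, and include a long exposure.

Even 37°C can erase a very hydrophobic protein's band, probably through aggregation, and your aquaporins cannot vouch for these transporters. Evidence for this is limited, so let each pair of lanes decide. If lanes are scarce, choose room temperature.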